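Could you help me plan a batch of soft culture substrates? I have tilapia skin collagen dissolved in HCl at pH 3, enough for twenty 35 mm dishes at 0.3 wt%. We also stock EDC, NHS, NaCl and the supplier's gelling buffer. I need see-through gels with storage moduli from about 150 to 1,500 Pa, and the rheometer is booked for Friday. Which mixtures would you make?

Fix the NHS:EDC molar ratio at 0.1, since the customary 0.5 makes stiffness harder to predict from dose. Mix the cold, acidic collagen with EDC at final concentrations of 22, 50 and 100 mM, plus 2.2, 5 and 10 mM NHS respectively, keeping NaCl constant. Skip the gelling buffer, because neutralization promotes cloudy fibrils. Stiffness should rise steadily across your range, with further EDC bringing only a plateau. Spend no dishes on 10 mM, which won't gel stably. Lots vary, so use Friday's readings to refine the doses.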